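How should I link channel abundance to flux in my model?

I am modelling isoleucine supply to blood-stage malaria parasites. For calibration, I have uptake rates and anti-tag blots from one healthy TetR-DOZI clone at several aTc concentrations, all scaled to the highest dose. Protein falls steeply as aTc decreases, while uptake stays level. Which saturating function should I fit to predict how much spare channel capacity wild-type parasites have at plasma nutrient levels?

A curve fitted now could give wild-type parasites spare capacity that they do not have. It treats the highest aTc dose as normal, yet tagging, selection or incomplete rescue may depress transport at every dose. Your scaling removes that shared defect, and growth in rich medium can conceal it.

Recalibrate before choosing a function. Measure unscaled initial uptake per cell in the clone and its unmodified parent, with and without aTc. Match stages, and allow about four weeks off blasticidin S if you use it. Calculate B as clone uptake divided by parental uptake at the top dose. Provided aTc does not alter parental uptake, multiply each scaled uptake value by B and propagate the uncertainty. Recalibrate abundance too, using an antibody to the native protein, because the parent lacks your tag.

If B is near one, your plateau represents normal flux, though you need a knockout to establish that it depends on this protein. If B is low, the plateau describes an impaired line and cannot establish any wild-type reserve.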